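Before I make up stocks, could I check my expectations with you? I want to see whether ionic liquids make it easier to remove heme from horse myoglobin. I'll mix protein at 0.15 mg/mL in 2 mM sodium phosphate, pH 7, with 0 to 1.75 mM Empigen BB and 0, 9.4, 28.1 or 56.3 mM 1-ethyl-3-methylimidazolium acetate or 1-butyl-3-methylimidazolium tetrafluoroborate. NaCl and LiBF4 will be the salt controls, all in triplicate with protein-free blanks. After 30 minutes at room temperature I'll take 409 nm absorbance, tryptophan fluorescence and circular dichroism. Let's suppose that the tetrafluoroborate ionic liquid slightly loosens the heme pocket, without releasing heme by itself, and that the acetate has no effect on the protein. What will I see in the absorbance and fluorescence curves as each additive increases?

On your assumptions, the tetrafluoroborate ionic liquid should shift both curves modestly towards lower Empigen concentrations, most clearly at 56.3 mM. The acetate and NaCl curves should nearly overlie the additive-free ones.

In every series, 409 nm absorbance will fall as detergent removes heme, and tryptophan fluorescence will rise as heme quenching is relieved. A looser pocket needs less detergent, so the midpoints move together, while the detergent-free readings barely change after blank subtraction.

Could the additives instead change Empigen's potency by shifting its critical micelle concentration? That would be a big effect with an ionic detergent such as SDS, because salt screens repulsion between headgroups. But Empigen is zwitterionic at pH 7, and salting out generally needs several hundred millimolar or more to matter much. At 56 mM I'd expect little change, and your salt controls cover both ionic strength and any specific tetrafluoroborate effect.

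If the anion does the loosening, LiBF4 will shift the curves similarly, and if the imidazolium does, LiBF4 will resemble NaCl. I'd go ahead with those stocks.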